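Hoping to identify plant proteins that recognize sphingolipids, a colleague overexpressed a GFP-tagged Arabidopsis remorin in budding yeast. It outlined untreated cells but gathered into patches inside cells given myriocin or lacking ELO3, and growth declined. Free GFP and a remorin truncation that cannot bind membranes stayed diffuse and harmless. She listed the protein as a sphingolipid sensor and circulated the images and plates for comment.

The listing is premature, because remorin is her only construct that goes to a membrane. Yeast with disrupted sphingolipid synthesis can shift even harmless anchored GFP into puncta in most cells, with growth defects ranging from slight to severe. Her soluble controls escape that problem, so they make a general effect look specific. She should repeat the work as follows.

1. Build an inert protein with the same destination, which is the change that matters most. Attach the last nine residues of Ras2 or Ste18 to the very end of GFP's C terminus so they can be lipidated. Ideally, make both, since their delivery routes may differ.

2. Express remorin, anchored GFP, free GFP and the truncation from the same vector and promoter.

3. Check that anchored GFP outlines untreated wild-type cells, does not slow them and is roughly as abundant as remorin.

4. Put every construct through both the drug treatment and the deletion. Titrate myriocin from well below 1 µM, retaining doses at which free GFP cells thrive.

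5. Score puncta about six hours after induction and growth at about three days. Keep the readouts apart, because heavily punctate cells may grow almost normally.

6. Divide each construct's perturbed growth by its unperturbed growth, and compare remorin's ratio with anchored GFP's.

Similar responses should be reported as a general defect in handling membrane-targeted proteins, and the patches would then be no evidence of lipid recognition. If remorin responds more strongly, only the difference is a candidate for specificity. Until then, she should state that any abundant membrane-targeted protein might do the same.

Support for this approach comes from imaging and qualitative spot assays in overexpressing yeast, so behavior in plants needs its own test. Remorin also attaches differently from these anchors, and matching phenotypes would not prove a common mechanism.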